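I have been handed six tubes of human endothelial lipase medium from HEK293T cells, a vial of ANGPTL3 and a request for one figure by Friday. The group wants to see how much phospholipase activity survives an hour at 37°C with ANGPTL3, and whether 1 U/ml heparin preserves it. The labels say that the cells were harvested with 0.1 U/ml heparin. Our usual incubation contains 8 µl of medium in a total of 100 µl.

My first thought is to plot everything against untreated enzyme, but that assumes heparin does nothing by itself. At this dose it can block ANGPTL3 and still make soluble lipase decay nearly twice as fast. After an hour, completely protected enzyme might have only a third of the untreated activity, and I would wrongly blame ANGPTL3. Above all, I need a heparin-only baseline at every time point.

I will start with carryover, which is 0.1 × 8/100 = 0.008 U/ml. That should leave ANGPTL3 inhibition intact. Pooling the tubes will make it equal throughout, and I will ask for a heparin-free harvest to see whether the trace affects stability.

Next I will assemble four mixtures on ice, adding buffer, heparin, ANGPTL3 or both. Heparin goes in before ANGPTL3 because it cannot reverse inhibition afterward. The incubation has to be at 37°C, since ANGPTL3 works poorly when cooler. I will move samples back to ice at 0, 5, 10, 20, 30 and 60 minutes, then read them at room temperature, taking each linear slope minus the blank as activity.

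For stability, I will regress ln(activity) on time, leave out points close to background, and convert each decay constant k to a half-life with ln(2)/k. If a line bends, I will interpolate where half the activity is gone. Comparisons will stay within one preparation.

For inhibition, I will use 1 − (activity with ANGPTL3 / activity without it), always pairing samples with the same heparin level and incubation time. Merely setting every starting value to 100% would leave the unequal decay in place.

I also want a spare control aliquot to receive heparin just before reading, since an immediate drop would suggest assay interference. The evidence for destabilization is slim, so my own curves must settle its size. The figure will show all four, and full protection would appear as two overlapping heparin curves below the untreated one.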